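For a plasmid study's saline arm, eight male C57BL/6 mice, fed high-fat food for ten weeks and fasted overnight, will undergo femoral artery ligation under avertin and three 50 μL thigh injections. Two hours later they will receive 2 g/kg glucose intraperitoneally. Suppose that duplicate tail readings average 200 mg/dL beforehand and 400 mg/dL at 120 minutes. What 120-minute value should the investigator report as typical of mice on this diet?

The tail reading is the balance of glucose entering and leaving the blood. The injected dose, about 70 mg in a 35 g mouse, must first be absorbed from the peritoneum. Avertin is normally given into that same cavity and irritates it, and any lingering hypothermia or poor perfusion could delay absorption, pushing more of the dose towards the late readings.

Absorbed glucose then reaches the liver, which should store some and reduce its own output. Two hours after surgery, catecholamines and corticosterone oppose that switch. Overnight fasting limits the glycogen available, but gluconeogenesis continues. Much of the remaining glucose should enter muscle, yet stress restrains insulin secretion and action, and a cool, inactive mouse uses less fuel. The ischaemic leg removes a smaller share of disposal capacity, while 150 μL of saline is negligible. At high concentrations some glucose escapes into urine, blunting the rise. Finally, a cold tail may represent central blood poorly, an error that both duplicates would share.

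Lasting surgical injury might be a concern for a test three weeks later, but by then the acute response would have largely subsided. Here the test falls within that response. Anaesthesia and surgery can plausibly shift glucose by roughly tens to a hundred or more mg/dL, comparable to the effect of the diet itself. Subtracting the 200 mg/dL baseline does not help, because it was also measured in this setting and clearance of the load is altered too. The saline arm remains a suitable comparator for the plasmid, since both arms share the procedure.

No value typical of the diet can be reported from these mice. The 400 mg/dL should be described as the 120-minute value in saline-injected, high-fat-fed mice challenged two hours after ligation under avertin. The diet-only value is probably lower, and finding it requires the same fast and glucose dose in conscious, unoperated mice, either matched animals or these mice several days before surgery.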